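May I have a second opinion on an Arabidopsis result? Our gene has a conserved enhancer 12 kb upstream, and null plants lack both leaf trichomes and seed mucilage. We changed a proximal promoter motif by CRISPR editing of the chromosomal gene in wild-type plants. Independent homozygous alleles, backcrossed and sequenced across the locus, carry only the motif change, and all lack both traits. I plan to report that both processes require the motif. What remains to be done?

Losses like these arise when a promoter change leaves too little expression for either process. In rescue constructs, an enhancer cut down to its core can create that dependence artificially, which calls for retesting with longer flanks. You edited the chromosomal gene, however, so the enhancer retains all its native surroundings, and your interpretation holds. Score trichomes and ruthenium red mucilage staining separately for each allele, alongside wild-type siblings and the null. Then report that both processes require the motif under your growth conditions.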